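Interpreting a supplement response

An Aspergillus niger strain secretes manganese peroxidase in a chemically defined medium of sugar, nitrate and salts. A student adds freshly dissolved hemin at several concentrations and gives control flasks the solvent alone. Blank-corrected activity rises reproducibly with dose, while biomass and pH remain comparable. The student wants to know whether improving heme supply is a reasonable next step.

Such a response arises when cells make more peroxidase polypeptide than they can equip with heme. Interpretation is harder when the supplement is hemoglobin, whose benefit can be matched by heme-free soy protein or skim milk even where albumin does little. Here, however, hemin was added alone, so no added protein can explain the gain. The student should accept the usual reading, choose the lowest dose giving full activity and pursue heme supply. Responses to hemin vary between laboratories, so the benefit should be rechecked in any new strain or medium.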